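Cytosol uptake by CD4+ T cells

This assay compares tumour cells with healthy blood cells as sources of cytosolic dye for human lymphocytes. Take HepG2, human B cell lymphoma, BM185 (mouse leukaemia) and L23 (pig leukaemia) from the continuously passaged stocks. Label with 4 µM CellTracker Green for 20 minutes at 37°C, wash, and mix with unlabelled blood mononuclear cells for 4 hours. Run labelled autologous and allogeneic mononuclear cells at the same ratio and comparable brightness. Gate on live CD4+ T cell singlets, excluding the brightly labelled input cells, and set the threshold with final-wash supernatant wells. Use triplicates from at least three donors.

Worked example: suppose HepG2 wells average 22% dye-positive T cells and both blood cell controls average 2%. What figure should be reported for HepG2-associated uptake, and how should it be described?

The tumour cells are all established lines, whereas the controls are primary cells. Some lines owe their growth to viruses, which raises the question of whether a viral product could be driving transfer. For that to explain this result, HepG2 would have to carry such a virus. It was grown from a human liver tumour, was not virally immortalised and carries no integrated hepatitis B virus, so this explanation does not alter the HepG2 figure.

Report HepG2-associated uptake as **20 percentage points above the blood cell controls** (22% minus 2%), and show both measured values alongside it. This is about 11 times the control frequency, although the difference is the steadier figure because a ratio is sensitive to small changes in a 2% baseline. Average the triplicates and subtract within each donor, then give the mean and spread with donors as the independent replicates.

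The final-wash threshold accounts for carried-over dye, and comparable labelling makes the sources fair to compare. The equally low autologous and allogeneic values indicate that meeting cells from another person is not enough to cause the uptake.

A suitable description is: "After four hours with labelled HepG2 cells, 22% of live CD4+ T cells had acquired cytosolic dye, compared with 2% with healthy blood mononuclear cells, an excess of 20 percentage points." The figure counts recipient cells and does not measure how much cytosol each received.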